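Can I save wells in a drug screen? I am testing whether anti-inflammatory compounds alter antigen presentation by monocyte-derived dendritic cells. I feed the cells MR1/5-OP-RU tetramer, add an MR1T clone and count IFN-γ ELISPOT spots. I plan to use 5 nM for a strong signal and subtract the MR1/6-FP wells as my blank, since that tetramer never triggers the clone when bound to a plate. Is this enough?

No, because your blank could itself stimulate. With dendritic cells present, high concentrations of 6-FP tetramer can activate a clone that ignores it on a plate. Only one clone underpins this warning, so test yours before screening.

Titrate the two tetramers side by side on dendritic cells plus T cells, from far below 0.1 pM to 5 nM. Subtract only tetramer-free coculture counts, and look for a late upward bend with 6-FP. Screen below any bend, on the rising part of the agonist curve. Its midpoint is typically 0.2–1 pM, so 5 nM could also mask inhibition.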